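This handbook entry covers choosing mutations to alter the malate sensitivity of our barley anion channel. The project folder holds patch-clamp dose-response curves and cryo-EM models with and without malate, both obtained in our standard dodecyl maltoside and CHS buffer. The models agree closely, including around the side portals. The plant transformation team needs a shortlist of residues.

1. Repurify entirely without cholesteryl hemisuccinate (CHS) before choosing residues. Its succinate can take malate's place and may lock in lipid plugs, so both models could show the additive's contacts.
2. Image with and without malate, because removing CHS could have effects of its own.
3. Classify on pore and portal contents without symmetry, since averaging conceals unplugged particles.
4. Shortlist residues touching malate in unplugged classes, and verify them by patch clamp, because this mechanism is still tentative.
5. If nothing changes, try bilayers and voltage, which detergent samples lack.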